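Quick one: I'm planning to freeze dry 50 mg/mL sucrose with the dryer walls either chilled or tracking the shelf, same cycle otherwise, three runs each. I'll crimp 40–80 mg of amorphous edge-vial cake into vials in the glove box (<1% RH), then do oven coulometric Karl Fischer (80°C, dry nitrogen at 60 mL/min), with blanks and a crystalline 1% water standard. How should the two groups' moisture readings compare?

Edge vials exchange appreciable heat with the walls. Chilled walls keep them cooler, delaying the end of sublimation and slowing desorption during secondary drying. On a fixed cycle, they should retain more water than vials facing walls that warm with the shelf.

The main analytical concern is incomplete extraction at 80°C. A crystalline standard releases water differently from amorphous sucrose, so good recovery does not prove complete extraction from the cake. Nor must the error cancel between groups, because wetter cake softens sooner and could trap more water. However, the pore walls are only roughly a micrometre thick, the nitrogen is dry, and 80°C exceeds the glass transition even of dry sucrose, so water is mobile and most should escape. To erase a true difference of, say, 2% against 1%, recovery from the wetter cake would have to be half that from the drier. Slight compression is much likelier if titration continues until drift returns to baseline.

Background water is a smaller concern. At 1% moisture, each sample supplies 400–800 µg, well above the likely variation among blanks crimped in the same glove box.

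The chilled-wall group should therefore read wetter than the shelf-tracking group, reflecting a real difference whose size depends on the wall temperature and the length of secondary drying. Similar sample masses and a drift-based endpoint will keep the comparison fair.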